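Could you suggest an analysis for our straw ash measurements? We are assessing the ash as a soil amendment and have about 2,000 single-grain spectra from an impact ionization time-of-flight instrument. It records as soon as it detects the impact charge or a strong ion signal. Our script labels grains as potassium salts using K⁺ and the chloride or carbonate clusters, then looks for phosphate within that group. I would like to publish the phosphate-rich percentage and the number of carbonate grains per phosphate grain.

Before dividing, find out whether your script can recognize a phosphate grain when the potassium line is missing. A recording started by an ion omits that ion and all lighter ones. On Cassini's Cosmic Dust Analyzer, triggering on Na⁺ seems to exclude phosphate grains from the salt-rich class, while clusters keep chlorides and carbonates in. Only about a third of those salt-rich spectra are impact-triggered, so the pooled phosphate share is probably almost three times too small. K⁺ at 39 u could play the same role for you, and a signal quality filter would not restore it.

1. Label every spectrum as impact-triggered or ion-triggered, using the file headers or whether the early lines appear. Count each salt type under each label.

2. Trim copies of the impact-triggered spectra just beyond the potassium lines and see which types your script still accepts. Look for phosphate peaks among the ion-triggered rejects too. These checks matter because the explanation rests on few events and may not carry over to ash. If recognition is equally good in both modes, keep everything.

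3. Work out f, the fraction of your potassium salt spectra that triggered on impact. The probability that all k phosphate grains would land there by chance is f^k. Use the binomial tail if a few lie outside.

4. If the link is strong, make the essential change and count only impact-triggered spectra. With N potassium salt grains in that set, k of them phosphate-rich, publish p = k/N. Its standard error is √[p(1−p)/N], though an exact binomial interval is better for a handful of grains. Don't borrow Cassini's factor.

5. Count carbonates afresh in the same set for your ratio, since the pooled ratio would probably be inflated.

6. Include the pooled percentage as a cautious low value, and see whether your assessment of the ash survives it. Note that the restriction overshoots if phosphate grains are especially good at triggering on impact.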